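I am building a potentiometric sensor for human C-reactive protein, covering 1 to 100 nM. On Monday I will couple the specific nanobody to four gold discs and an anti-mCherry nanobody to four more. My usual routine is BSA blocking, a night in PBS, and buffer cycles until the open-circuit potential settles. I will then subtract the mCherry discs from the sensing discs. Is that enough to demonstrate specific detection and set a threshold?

Change the overnight soak to 10 nM lysozyme (about 0.14 µg/mL) in 1× PBS at 4 °C, for all eight discs. A blocked control can settle perfectly in buffer and then climb once it touches protein, even protein that leaves with the rinse. Subtraction would write that climb into your binding curve. Lysozyme conditioning can suppress it while leaving binding intact.

On Monday, couple in buffer with 0.1% BSA, wash with that buffer and then PBS, and start the soak. On Tuesday, wash with PBS and allow 15 minutes in blank sample buffer at room temperature. Wash and measure the baseline in 0.001× PBS, repeating that readout after each 15-minute sample incubation at physiological ionic strength.

The evidence comes from one surface chemistry, so include spare unconditioned controls for comparison. Inspect the discs individually. Among conditioned discs, only the sensors should follow concentration, and they should ignore unrelated proteins. Put your threshold three standard deviations beyond the mean of protein-exposed controls, in the binding direction. Your analyte is acidic, so try another dilute protein blocker if lysozyme attracts it.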